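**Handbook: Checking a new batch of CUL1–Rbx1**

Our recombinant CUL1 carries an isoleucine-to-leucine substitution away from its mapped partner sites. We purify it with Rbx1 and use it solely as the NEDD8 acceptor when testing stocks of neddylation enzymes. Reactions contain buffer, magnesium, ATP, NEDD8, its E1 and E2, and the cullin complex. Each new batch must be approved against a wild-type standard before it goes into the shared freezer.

The usual first move is to check Rbx1 binding and neddylation, and here that suffices. Cullin substitutions need substrate-binding and cellular depletion tests when the claim concerns degradation, since an assembled ligase may still recruit poorly. These reactions involve no adaptor or degradation target.

1. Confirm that Rbx1 coelutes with CUL1 on gel filtration, because efficient neddylation requires it.
2. Run a neddylation time course beside the standard, because endpoints can hide slow reactions.
3. Include a reaction without ATP to show that the band shift is enzymatic.
4. Release matching batches, since their intended function has been measured directly.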